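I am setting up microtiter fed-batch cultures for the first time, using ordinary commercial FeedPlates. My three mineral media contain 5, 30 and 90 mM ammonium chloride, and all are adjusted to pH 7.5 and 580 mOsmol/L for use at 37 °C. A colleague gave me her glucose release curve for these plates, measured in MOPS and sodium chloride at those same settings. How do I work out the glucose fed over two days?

What stands out is that all your media contain ammonium and your colleague's buffer contains none. With the standard matrix, measurable glucose delivery declines as ammonium rises to about 20 mM, then holds at roughly half. Her curve will overstate the feed about twofold at 30 and 90 mM. Your 5 mM medium should fall in between, so your nitrogen series also varies the carbon supply.

Make a separate curve for each medium, uninoculated, in your own plates at 37 °C. At several times spanning 48 hours, take three previously unsampled wells, measure glucose, and convert to mass using volumes corrected for evaporation by weighing.

Fit each series to m = v × t + m0, with rate v and initial burst m0, leaving out saturating values beyond about 13 mg. The two-day supply is 48 × v + m0. For 1 mL in 96-well format, expect the two richer media to give around 0.1 mg/h and a burst near 0.9 mg.

Finally, verify near-zero residual glucose and a low oxygen transfer plateau in the cultures, especially at 5 mM, where nitrogen could run out first.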